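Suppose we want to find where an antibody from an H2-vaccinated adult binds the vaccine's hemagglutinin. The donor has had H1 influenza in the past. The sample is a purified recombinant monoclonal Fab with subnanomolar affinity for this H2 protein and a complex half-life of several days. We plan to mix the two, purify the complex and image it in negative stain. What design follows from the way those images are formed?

A Fab appears in a reconstruction when enough particles carry it. That fraction is roughly the initial occupancy multiplied by the fraction surviving preparation.

With serum, either factor might be small, because Fabs can be scarce, face competitors or dissociate quickly. These are possible reasons why a site can newly appear on H1 yet go undetected on H2 after H2 vaccination, as known from just one epitope in one donor. Serum surveys therefore use both antigens.

Here the sample is a single, tightly binding Fab. Initial occupancy is [Fab]/([Fab] + Kd), where [Fab] is the free concentration. With a micromolar excess, subnanomolar affinity and no competitors, this is essentially 1. Survival after time t is 0.5^(t/half-life), which also stays near 1 for an hour of purification and a half-life of days. Nearly every particle will carry Fab, so neither dissociation nor rarity can hide the site, whatever the donor's history.

Mix H2 alone with excess Fab, purify by size exclusion, and stain at about 20 μg/mL with 2% uranyl formate. Classify in 2D and 3D, and read the epitope from that map.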